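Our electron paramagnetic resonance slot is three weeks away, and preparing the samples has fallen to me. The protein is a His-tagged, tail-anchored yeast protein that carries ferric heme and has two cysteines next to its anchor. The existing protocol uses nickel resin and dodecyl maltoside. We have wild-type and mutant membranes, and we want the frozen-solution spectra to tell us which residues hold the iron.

The spectrometer will report whatever coordination survives my purification. If the detergent pulls one cysteine away, I could freeze a five-coordinate wild type, see much the same high-spin signal in the mutants, and wrongly dismiss a real ligand. Better resolution wouldn't rescue that sample.

So I need two wild-type preparations from the same membranes. One gets fresh Triton X-100, with 1% for extraction and 0.1% in later buffers. The other gets dodecyl maltoside at 2%, dropping to 0.2%. I must remove the elution imidazole thoroughly from both, since it binds heme itself.

Before freezing, I'll check each optically for the paired bands near 370 and 450 nm expected of two thiolates. Then I'll collect both resonance spectra with identical settings, looking for low-spin, thiolate-bound heme. If just one detergent keeps the site six-coordinate, that is where I'll compare the mutants with the wild type.

There is little evidence on how often detergents do this, and ours may agree. Both spectra belong in the report, with no claim that either proves what happens in yeast membranes.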